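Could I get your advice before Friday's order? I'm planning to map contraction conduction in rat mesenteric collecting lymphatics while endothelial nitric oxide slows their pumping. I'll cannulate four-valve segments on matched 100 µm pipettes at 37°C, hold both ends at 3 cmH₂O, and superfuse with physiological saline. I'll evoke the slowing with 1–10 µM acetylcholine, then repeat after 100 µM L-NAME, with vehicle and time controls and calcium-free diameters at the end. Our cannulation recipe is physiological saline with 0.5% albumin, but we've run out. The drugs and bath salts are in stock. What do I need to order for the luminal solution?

The missing ingredient is albumin, so what matters is whether you can do without it and whether it would interfere with a nitric oxide experiment. Besides providing some oncotic pressure, it supports the endothelial surface layer and barrier, and reduces sticking to glass. Lymph normally contains protein, and your readout depends on healthy endothelium through several rounds of treatment. Plain saline would save little while introducing a change to a working preparation.

Albumin also binds things. Its free thiol can carry nitric oxide equivalents, and it takes up some calcium, but 0.5% is only about 75 µM protein against millimolar calcium. Nitric oxide has a very short path from endothelium to muscle, and your drugs arrive from the bath. With equal end pressures there is no imposed flow, so the same luminal background will accompany each treatment. I wouldn't expect it to hide the slowing.

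Contaminants deserve a thought, because endotoxin in albumin can induce nitric oxide synthase and depress pumping over hours. However, your established recipe already includes whatever your usual product carries, and the time controls would expose a drifting baseline. That favours reordering the familiar grade over switching to a specially stripped preparation.

The other possible complication is that L-NAME has weak muscarinic antagonist activity as well as inhibiting nitric oxide synthase. At 100 µM against up to 10 µM acetylcholine, I would expect enzyme inhibition to dominate, and this has no bearing on what goes in the pipettes. Nor does conduction mapping require a luminal additive, since you can follow the contraction wave from wall movement along the segment.

Order bovine serum albumin, or whichever albumin your recipe specifies, under your previous catalogue number. You need 0.5 g per 100 mL of saline, so a 10 g bottle makes two litres. Check the pH at 37°C after dissolving it, since albumin can shift it. I'm confident that this is the only purchase your luminal solution needs.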